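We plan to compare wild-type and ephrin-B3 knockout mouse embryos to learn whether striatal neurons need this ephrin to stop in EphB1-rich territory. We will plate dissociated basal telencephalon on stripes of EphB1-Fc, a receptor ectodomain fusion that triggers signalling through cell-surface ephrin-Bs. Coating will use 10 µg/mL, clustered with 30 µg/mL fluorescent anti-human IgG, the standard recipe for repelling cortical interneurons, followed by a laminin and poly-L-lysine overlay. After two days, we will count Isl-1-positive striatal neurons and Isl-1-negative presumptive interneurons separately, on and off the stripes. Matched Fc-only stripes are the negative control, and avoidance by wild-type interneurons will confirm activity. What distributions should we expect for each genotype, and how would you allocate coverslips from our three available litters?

A stop signal need not attract cells to concentrate them. Neurons land about equally on both surfaces, and those that wander onto EphB1 should linger. Assuming stripes about 50 µm wide and movement of 10 µm per hour, two days allows several boundary encounters. Uniform plating is therefore unlikely to hide a true arrest, provided the striatal cells move on laminin.

The size of the effect depends on residence time. With equal stripe widths, a fivefold longer stay puts about 83% of cells on EphB1, a doubling gives 67%, and a 20% extension gives only 55%. Partial braking could easily disappear into variation between embryos.

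This matters because the coating was chosen for repulsion. An interneuron can turn after a brief contact at an edge, whereas a striatal neuron must stay inhibited for hours while ephrin is internalised and laminin encourages movement. Arrest may therefore need more EphB1. Interneuron avoidance could confirm active protein while both striatal genotypes remain near 50%, leaving the question unanswered. That is a risk, since the arrest threshold is unknown.

Antibody excess is less troubling. The recipe supplies roughly three or four antibodies per fusion dimer and already signals in interneurons. Compensation by other ephrin-Bs is possible, but it would be a real answer about whether ephrin-B3 is needed.

At an effective dose, wild-type Isl-1-positive cells should accumulate on EphB1, and knockout cells should approach 50% if ephrin-B3 is required. Wild-type interneurons should avoid the stripes, with weaker avoidance likely in knockouts. Fc stripes should give even distributions. These directions are fairly likely, but clear striatal enrichment at 10 µg/mL is uncertain.

The first litter should go to wild-type coverslips at 10, 30 and 50 µg/mL, keeping the antibody ratio constant and matching Fc controls. The lowest dose giving clear striatal enrichment should then be used for the other two litters, with duplicate EphB1 and Fc coverslips per embryo and embryos as replicates. If no dose gives enrichment, those litters should be held back.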